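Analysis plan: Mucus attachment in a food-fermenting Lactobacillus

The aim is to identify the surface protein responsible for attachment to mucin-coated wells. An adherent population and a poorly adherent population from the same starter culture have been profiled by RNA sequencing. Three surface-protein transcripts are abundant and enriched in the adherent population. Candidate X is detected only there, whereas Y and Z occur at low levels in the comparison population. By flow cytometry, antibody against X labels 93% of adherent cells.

All three candidates will enter functional testing simultaneously. One bacterium can carry several surface proteins, so X could be unique to adherent cells and label nearly all of them while Y or Z provides attachment. Low expression in the comparison population will not justify exclusion.

For each candidate, we will measure surface staining, mucin binding by the purified protein, and inhibition of attachment by its antibody, using irrelevant protein and IgG controls. Assignment will require all three to agree. A candidate that stains but neither binds nor blocks will be reported as a probable passenger.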